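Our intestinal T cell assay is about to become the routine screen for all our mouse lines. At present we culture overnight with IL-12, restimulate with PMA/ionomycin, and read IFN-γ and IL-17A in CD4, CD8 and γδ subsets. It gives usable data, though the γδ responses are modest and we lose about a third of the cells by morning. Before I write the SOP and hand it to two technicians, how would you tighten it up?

I'd make a same-day stimulation the core screen. Overnight IL-12 pushes cells toward IFN-γ, and losing a third, though unsurprising for gut, may skew your subsets.

1. Stimulate a million fresh cells for four hours with PMA (50 ng/mL), ionomycin (500 ng/mL) and brefeldin A (5 µg/mL), alongside a brefeldin-only well.

2. Add an IL-23 well for RORγt+ γδ cells. They make little IFN-γ unprimed, and IL-12 can undercount their IL-17A/IFN-γ double producers. Give 40 ng/mL for three hours without transport inhibitor, then add PMA (50 ng/mL), ionomycin (750 ng/mL) and monensin (GolgiStop, 1 µL/mL) for 3.5 hours. Subtract a monensin-only control and report it as inducible capacity.

3. Keep an overnight arm if inducible IFN-γ in other subsets matters, but add IL-18, which synergizes with IL-12. Start at 10 ng/mL each, with brefeldin for only the last four hours. For IL-17A, use a separate well with IL-1β and IL-23 at the same doses.

4. Specify the gut segment, enzyme lot, digestion time and time to plating, and use single-use stimulant aliquots.

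5. Split γδ cells by RORγt or CD27 and CD44, since variable contamination with poorly responsive intraepithelial cells dilutes the result. Use a fixable viability dye and a shared gating template.

6. Include matched wild-type littermates and a frozen reference splenocyte aliquot in every run.

7. Set acceptance limits, such as 70% starting viability and 500 events per reported subset, and record counts before and after culture.

Before finalizing the SOP, have both technicians run the old and new versions on split samples from three or four mice. That shows operator variation and links your historical data. The size of IL-23's advantage is uncertain, so include IL-12 (20 ng/mL) on the same schedule.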